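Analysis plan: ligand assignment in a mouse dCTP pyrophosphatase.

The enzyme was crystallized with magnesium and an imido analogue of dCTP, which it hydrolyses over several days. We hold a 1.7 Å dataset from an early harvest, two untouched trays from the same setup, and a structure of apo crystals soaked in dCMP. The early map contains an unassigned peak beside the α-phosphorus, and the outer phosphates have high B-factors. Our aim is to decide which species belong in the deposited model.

The dCMP in our existing product structure was supplied from solution, whereas any in the early crystal was generated on the enzyme. Newly generated product can retain its post-inversion geometry without ordered metal or leaving group. Supplied product may relax, moving its oxygen off the attack axis, so using it could make an ordinary mixture resemble a pentacovalent species.

1. We will take the reference from the untouched trays, harvesting at increasing ages and adding no analogue.
2. Conversion will count as complete when omit density for both outer phosphates is absent and the monophosphate remains sharp. Phosphorus anomalous differences will be checked if measurable.
3. We will build the product from ligand-free maps in several crystals.
4. Because the pose difference has support from only one enzyme, we will overlay both product structures on the early map and see which puts an oxygen in the peak.
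5. We will refine tetrahedral substrate and aged-crystal product with occupancies summing to one, taking the substrate fraction from the outer phosphates.

A vanished peak, ordinary leaving-group B-factors and weakened attacking-water density will support depositing a mixture.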